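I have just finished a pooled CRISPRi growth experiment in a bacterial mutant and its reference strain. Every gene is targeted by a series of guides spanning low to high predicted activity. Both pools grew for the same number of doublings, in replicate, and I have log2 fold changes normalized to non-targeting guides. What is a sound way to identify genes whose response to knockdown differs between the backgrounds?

Depletion has a floor, and a guide that takes both strains there cannot tell them apart. For a highly sensitive gene, that describes nearly every guide. If your mutation makes it more sensitive still, only the weakest guides register the change, so the usual area between curves stays small.

1. Rescale activity s to run from 0 to 1 and fit f(s) = B/(1 + exp(−H(s − M))) for each gene in each background. Let the midpoint M go negative, because even the weakest guides may repress.
2. Calculate the average mutant-minus-reference gap, which captures gradual responders.
3. Also calculate f_mutant(0) − f_reference(0) for all genes, including those with flat, depleted curves.
4. Get 95% intervals from posterior draws that reflect replicate variation. Accept candidates when either excludes zero, correcting over both test sets if controlling false discoveries.
5. Publish the union, labeled by sign and score.

The yield from step 3 is not well established and will be low if weak guides are harmless in both backgrounds. Check that each added gene rests on several well-counted weak guides.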